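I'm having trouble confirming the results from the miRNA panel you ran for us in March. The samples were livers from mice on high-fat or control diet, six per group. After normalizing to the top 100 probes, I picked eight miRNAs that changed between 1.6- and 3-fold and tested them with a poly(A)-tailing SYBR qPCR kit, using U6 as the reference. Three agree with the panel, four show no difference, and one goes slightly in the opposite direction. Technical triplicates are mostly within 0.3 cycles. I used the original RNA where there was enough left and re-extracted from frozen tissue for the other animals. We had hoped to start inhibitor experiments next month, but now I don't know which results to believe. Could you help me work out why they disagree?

My first suspects are the U6 normalization and the mix of original and re-extracted RNA. Your tight triplicates show good pipetting, but can't rule out either. The three miRNAs that agree are your best candidates, and the other five are unresolved.

I'd check these in order, starting with the data you already have:

1. Plot raw U6 Cq by diet and extraction. U6 isn't a miRNA and can vary with tissue condition and preparation, and a shift of just 0.7 cycles erases a 1.6-fold change. If all eight results are offset from the panel in the same direction, normalization is likely. Switch to the geometric mean of two or three abundant miRNAs that were stable on the panel.

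2. Compare the platforms animal by animal, using only original RNA. If those agree, re-extraction is the likely problem, especially if it was uneven between diets. Fat distribution varies within a liver, and kits differ in small RNA recovery. The fix is to extract all twelve together from the same lobe, using powdered frozen tissue.

3. Revisit the raw panel counts. Hits below roughly 50 to 100 counts, driven by one or two mice, or failing FDR correction may be noise. Selected hits also tend to shrink on retesting. If the ligation controls differ by diet, suspect carryover from the fatty samples.

4. Check qPCR specificity. Poly(A) SYBR assays can pick up family members and precursors, diluting a real change. Look for a single melt peak, 90 to 110% efficiency and a clean control without poly(A) polymerase. Retest doubtful targets with probe-based assays such as TaqMan.

The deciding experiment is to run all twelve matched extracts in one reverse transcription batch with the new references, keeping each target on one plate. That should take a week or two, so next month is still realistic. Order inhibitors for those that hold up, favoring well-expressed miRNAs that rise on the high-fat diet, and ideally confirm them in independent mice.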